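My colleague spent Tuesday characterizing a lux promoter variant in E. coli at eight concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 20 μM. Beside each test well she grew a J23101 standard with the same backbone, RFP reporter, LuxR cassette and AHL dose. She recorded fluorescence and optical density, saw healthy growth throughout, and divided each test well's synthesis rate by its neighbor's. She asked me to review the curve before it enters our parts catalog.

J23101 output can fall when a cell contains both LuxR and AHL, even though the promoter is called constitutive. Her careful pairing may therefore have given every dose a different denominator. Repression can appear between 10 nM and 1 μM, and at her top dose it could inflate the result roughly four- or fivefold. Healthy growth does not exclude it, and because it is promoter-specific, taking a ratio does not cancel it.

I recommended recalculating from the plate she already has. For each well, she should average S = (dF/dt)/OD over exponential growth, using background-subtracted fluorescence and optical density. Dividing every test S by the S of the zero-AHL standard then gives Relative Promoter Units. The catalog should say that this reference carried LuxR and received no AHL.

Her dosed standards remain useful as a diagnostic, since r = 1 − S(with AHL)/S(without AHL) gives the fraction lost. The evidence for this effect is narrow, so she should measure it herself. If J23101 falls only when LuxR is present, while a PlacIQ control holds steady, the repression is specific.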